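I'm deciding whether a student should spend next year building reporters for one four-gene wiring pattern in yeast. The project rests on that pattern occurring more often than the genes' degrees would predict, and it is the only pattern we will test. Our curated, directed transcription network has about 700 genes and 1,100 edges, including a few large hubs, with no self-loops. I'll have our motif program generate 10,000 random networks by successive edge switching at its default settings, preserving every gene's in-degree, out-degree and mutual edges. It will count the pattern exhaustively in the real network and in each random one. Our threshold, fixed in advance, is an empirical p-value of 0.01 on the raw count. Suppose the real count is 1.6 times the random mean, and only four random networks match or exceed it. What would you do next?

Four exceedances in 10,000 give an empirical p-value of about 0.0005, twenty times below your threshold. How much that margin is worth depends on whether another run would reproduce it. With one pattern and a cutoff chosen beforehand, there is no hidden search, and exhaustive counting makes each count exact. However, successive switching builds every network out of the last one. A run could spend thousands of samples among similar wirings, understating the spread and misplacing the mean. Both the four exceedances and the 1.6-fold excess would then partly reflect where that run happened to wander.

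One might expect 10,000 networks to average this out, but limited experimental evidence suggests that a change of seed alone can sometimes turn an overwhelming result into a marginal one. I cannot tell from its size or its hubs whether your network behaves that way, and a stuck run can look healthy by itself.

My next step would be four or more independently seeded runs, comparing their count distributions and verdicts. Where they differ, rerun with more switching before and between samples, and treat significance as unresolved if that fails to reconcile them. The student should start once the runs give matching distributions and each meets your 0.01 threshold.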